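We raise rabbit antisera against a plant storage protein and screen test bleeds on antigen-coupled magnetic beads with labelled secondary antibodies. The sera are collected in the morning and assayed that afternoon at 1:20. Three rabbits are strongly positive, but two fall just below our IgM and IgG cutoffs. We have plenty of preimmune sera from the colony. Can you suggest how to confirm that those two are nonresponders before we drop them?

Keep both for now. Complement in fresh serum can depress bead signals severalfold, hiding weak responders while strong ones stay positive. Further dilution may reveal plentiful IgG but can miss scarce IgM.

Warm undiluted aliquots to 56°C for 30 minutes, then test at 1:20 beside untreated portions. Process about 25 preimmune sera identically, and use their mean plus three standard deviations as the cutoff for each isotype and treatment. The evidence varies between laboratories and species, so adopt heating for your rabbits only if it separates weak bleeds from preimmune sera better.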